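A sparsely stained brain slice might be taken for a brain with few neurons. However, unfixed, thawed human tissue digests itself during warm Golgi-Cox staining, a weeks-long soak in metal salts, probably before the stain penetrates.

Similarly, scant arginine in mouse plasma suggests a deficient animal. Yet blood waiting on ice can lose arginine and gain ornithine, probably through the enzyme arginase. Both apparent shortages arise after collection.

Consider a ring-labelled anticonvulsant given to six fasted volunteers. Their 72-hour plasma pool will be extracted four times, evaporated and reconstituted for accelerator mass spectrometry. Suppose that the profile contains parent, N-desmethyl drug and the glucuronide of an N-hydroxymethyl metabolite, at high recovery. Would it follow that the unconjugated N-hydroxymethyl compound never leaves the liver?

An absence is again being judged after lengthy handling, which favours products over their perishable precursors. The workup matches the soak or the wait on ice. The N-hydroxymethyl compound matches arginine, and N-desmethyl drug, formed from it by formaldehyde loss, matches ornithine. The conclusion could therefore erase a real exposure. The glucuronide is a reason to look, though it proves nothing about free precursor in blood.

Such conversion during workup is the probable way that a metabolite vanishes despite high recovery. Before interpreting the gap, thaw aliquots reserved before pooling, perform one cold protein precipitation without evaporation, and promptly compare them with the processed extract by high-resolution LC-MS. A confirmed peak in fresh plasma would establish circulation, but its concentration would require a calibrated, stability-controlled assay.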